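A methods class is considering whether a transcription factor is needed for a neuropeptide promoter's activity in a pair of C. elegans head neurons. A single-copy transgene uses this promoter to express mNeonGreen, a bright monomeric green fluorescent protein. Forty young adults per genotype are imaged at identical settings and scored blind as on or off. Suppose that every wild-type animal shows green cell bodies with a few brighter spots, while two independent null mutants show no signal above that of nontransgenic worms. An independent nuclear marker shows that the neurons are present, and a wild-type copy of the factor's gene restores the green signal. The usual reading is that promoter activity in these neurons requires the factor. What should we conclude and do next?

I want to know what could make these neurons go dark if the promoter were still working. The simplest possibility is that the cells have died or were never born, but the independent nuclear marker shows that they are there. They might have lost part of their identity, although that would be an explanation of why the promoter needs the factor, and the requirement would still hold.

Could the transgene have been lost or silenced during the crosses, or could a background mutation be responsible? Any of these would give a dark strain. However, the accident would have to occur with two independent nulls and then be reversed by supplying the wild-type gene. I can't make that credible.

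The brighter spots make me pause, since they might be aggregates or protein collected in a compartment. If the factor merely concentrated the fluorescent protein, losing it might spread the signal too thinly to see. But wild-type cell bodies are green beyond the spots, and the mutants fall all the way to the nontransgenic level. Dispersing a few spots would not erase that surrounding fluorescence. Nor is autofluorescence a good explanation, given the comparison with worms lacking the transgene.

That leaves the chance that the promoter fires normally while the message or protein is destroyed. Fluorescence alone cannot formally separate this from a failure of transcription. Yet the reporter is described as a plain fluorescent protein, with no neuropeptide attached to make it depend on processing or secretion. A transcription factor would have to be essential for the accumulation of a bright foreign protein while the nuclear marker remained visible. Nothing here points that way, and with forty animals per genotype scored blind, I am not worried about a borderline judgement either.

I am confident in the usual reading: the factor is required for detectable activity of this promoter in these neurons in young adults. Whether it binds the promoter directly is a separate question. I would write up the result as it stands, with no further controls.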